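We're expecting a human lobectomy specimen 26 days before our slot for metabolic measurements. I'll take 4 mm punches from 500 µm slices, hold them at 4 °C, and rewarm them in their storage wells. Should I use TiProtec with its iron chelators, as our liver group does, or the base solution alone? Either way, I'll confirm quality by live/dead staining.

Start with that quality check, because it sets a lower bar than your experiment will. Samples that clear a low bar include some that would fail a higher one, so the pass rate flatters them. Microscopists meet this with the P2X7 receptor: the small dye ethidium can enter cells that exclude a larger dye, so its uptake overstates how many have opened a large pore.

Your stain asks whether membranes are intact, while your measurements need cells that resume metabolism. It could endorse both solutions, and you would discover any difference only after spending the specimen.

Which solution wins is a particular fact about lung slices. Although chelators protect hepatocytes, here they lower metabolic activity about twofold by day 21 and fivefold by day 28, without lowering the live count. They may deprive cells of iron, but that isn't established.

Use the base solution, 500 µL per punch with 1% penicillin/streptomycin and no changes. Take an Alamar Blue baseline after an overnight rest, and repeat the assay on triplicate punches on day 26, after three hours at 37 °C. Judge quality by that ratio, expecting about half of fresh activity.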